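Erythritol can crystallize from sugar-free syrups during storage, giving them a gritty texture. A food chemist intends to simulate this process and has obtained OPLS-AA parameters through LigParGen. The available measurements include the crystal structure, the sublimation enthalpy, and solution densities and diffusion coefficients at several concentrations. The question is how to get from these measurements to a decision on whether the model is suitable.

A measured crystal structure is an average over molecules in thermal motion. A suitable model must therefore hold that packing at the measurement temperature. Minimization cannot establish this, because it only moves downhill from the supplied coordinates.

In a hydrogen-bonded solid, packing depends heavily on Coulomb terms proportional to qᵢqⱼ/r. Raising both charges by a fifth strengthens a term by nearly half. LigParGen computes charges per molecule, while tabulated OPLS-AA assigns them by type, so the two are effectively separate force fields. In urea, the stronger generated charges appear to produce a dense amorphous solid. This rests on short simulations without charges varied alone, so erythritol needs its own test.

1. Compare the charge sets. Much greater contrast between hydrogen-bonding atoms is a warning. Keep the tabulated model as a control.
2. Allow rearrangement by simulating about 5 × 5 × 5 periodic cells for at least 10 ns at constant temperature and pressure, with independent axis scaling.
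3. Classify the trajectory, which is the decisive step. Equivalent axes may fluctuate around one mean, but lasting separation with retained order is distortion. Disorder without translation or rotation is an amorphous solid, and disorder with mobility is a melt. Modest excess density alone is tolerable.
4. From mean potential energies, calculate E(crystal)/N − E(isolated molecule), where N counts the molecules. This sums attractions whether or not they repeat regularly, so compare its magnitude with the sublimation enthalpy only after confirming order.
5. Because barriers can trap a structure, repeat at higher temperatures and from another polymorph where available. Periodic crystals superheat, so this yields no melting point.
6. Because the same charges act in water, simulate dilute through supersaturated solutions with one water model. Check density, radial distribution functions and diffusion, taken as one-sixth of the mean-square displacement slope. High density with slow diffusion suggests overbinding.

Accept a model that keeps the observed packing and passes these solution checks.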